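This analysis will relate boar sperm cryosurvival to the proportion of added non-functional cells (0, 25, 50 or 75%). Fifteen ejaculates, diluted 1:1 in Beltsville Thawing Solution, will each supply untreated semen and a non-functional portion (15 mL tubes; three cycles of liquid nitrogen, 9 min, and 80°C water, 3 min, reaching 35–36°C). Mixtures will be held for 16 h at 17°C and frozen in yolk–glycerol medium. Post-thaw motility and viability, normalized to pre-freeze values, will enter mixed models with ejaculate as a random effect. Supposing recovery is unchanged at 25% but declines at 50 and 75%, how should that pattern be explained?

I start with what the readouts count: the fraction of sperm that move and the fraction with intact membranes. Adding dead cells lowers both before freezing, but normalization cancels that dilution. If untreated semen went from 80% to 40% viable, a mixture with 75% inert dead cells would go from 20% to 10%, and both would show 50% recovery. With no effect on the living cells, I would therefore see a flat line.

Could some sperm survive the killing cycles, count as live before freezing and then die disproportionately? The tubes reach only 35–36°C, so I cannot count on heat to kill them. But boar sperm are very sensitive to cold, and three rounds in liquid nitrogen without cryoprotectant should leave almost none intact. Even 1% survival would add only 0.75 percentage points to the 20% in my example, lowering recovery from 50% to about 48% if all those survivors later died. A substantial decline would need something like 5–10% survival, which is implausible.

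I also consider yolk particles and debris being scored as sperm after thawing. With the same medium and total sperm concentration, extra immotile objects would reduce recovery by a similar factor in all groups. Unstained particles mistaken for live cells would flatter the 75% group most. Neither readily produces the supposed decline in both readouts.

I would read the pattern as a real, dose-dependent harm from the killed portion to the freezability of the accompanying live sperm. The mixtures contain roughly 0.3, 1 and 3 killed cells per untreated cell, so the lowest burden appears tolerated while the higher ones are not, although that need not imply a sharp threshold. Leaked cell contents and oxidative products acting during the 16-hour hold and freezing are plausible causes, but motility and viability alone do not identify which is responsible.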